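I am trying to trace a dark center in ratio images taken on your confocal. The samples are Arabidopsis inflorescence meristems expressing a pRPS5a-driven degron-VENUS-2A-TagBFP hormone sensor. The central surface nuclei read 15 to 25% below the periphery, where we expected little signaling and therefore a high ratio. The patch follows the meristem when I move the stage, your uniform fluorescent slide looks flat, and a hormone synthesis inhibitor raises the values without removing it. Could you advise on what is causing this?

The likeliest cause is the reporter backbone. In these meristems, pRPS5a-driven VENUS-2A-TagBFP reads low at the center even without a degron, for reasons that are not established. That fits your inhibitor result, and your stage and slide tests rule out uneven illumination.

To confirm, image a matching degron-free line with identical settings and compare center/periphery ratios across plants. A similar dip means yours is no evidence of extra signaling. To correct your maps, normalize each control apex to its peripheral median, average at matched positions and divide the sensor ratios by that baseline. This assumes the same proportional bias in both lines, so show the control alongside.

Next is the shape of the dome, which also travels with the stage. Light reaching the flanks can pass through more tissue or overhanging buds, which dims blue more than yellow and raises the peripheral ratio. Image one apex upright and then tilted by 20 to 30 degrees. If the patch moves toward the new highest point, it is optical, so remove overhanging buds, use a water-dipping objective and compare nuclei with similar light paths.

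If the sensor dips further than the control, real signaling may contribute, since inhibitors rarely deplete a hormone completely. Slowly dividing central cells may also retain more stable TagBFP, so plot each channel against distance from the center. Raised TagBFP without matching VENUS supports slow dilution, though promoter activity affects both. A hormone-independent degron of similar turnover would test that.

Meanwhile, compare each zone with itself before and after short treatments, and check the center with a transcriptional reporter.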